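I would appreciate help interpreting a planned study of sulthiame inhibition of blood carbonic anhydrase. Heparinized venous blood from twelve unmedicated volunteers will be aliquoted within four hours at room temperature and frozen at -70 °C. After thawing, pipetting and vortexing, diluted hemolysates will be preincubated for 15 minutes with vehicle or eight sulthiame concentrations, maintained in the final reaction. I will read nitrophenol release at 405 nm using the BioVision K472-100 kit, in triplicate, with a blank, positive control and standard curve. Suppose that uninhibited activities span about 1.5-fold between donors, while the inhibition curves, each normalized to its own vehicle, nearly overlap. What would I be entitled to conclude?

My first thought is whether four hours at room temperature could create the spread between donors. That would require losing up to a third of the activity. Carbonic anhydrase is a robust enzyme that works for months inside red cells at 37 °C, so such a loss is implausible. Ordinary differences in red cell content and enzyme abundance can readily give a 1.5-fold range.

I also wonder about other blood esterases, since they release nitrophenol too. They could contribute to the baseline spread and would leave a sulthiame-resistant plateau. However, a large and variable contribution would separate the normalized curves at high concentrations, so their overlap argues against that distorting the comparison. Saturating acetazolamide would define this floor if I wanted a carbonic anhydrase-specific IC50.

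Provided the concentrations span the falling part of the curve, I would conclude that these twelve donors differ in baseline activity but have similar sensitivity to sulthiame in vitro, with a given concentration removing about the same fraction of activity. A pooled curve and apparent IC50 are reasonable summaries. That potency applies to esterase activity in diluted hemolysate, which combines mainly isoenzymes I and II, and does not by itself establish equal clinical responses or a therapeutic plasma concentration.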